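# Labelling oddball trials to detect changes in the mismatch response

## A clear main effect, a missed interaction

A strict trial-selection rule that captures an EEG response clearly does not always capture how that response changes with context. In passive two-tone oddball experiments, the mismatch negativity (MMN) is the difference between responses to deviant and standard tones. At around 200 ms, it is larger when tone probabilities are stable than when they are volatile (switching often).

A conventional five-repetition rule counts a pitch change as a deviant only after at least five identical tones, and takes a run's sixth tone as the standard. With a 0.1 Hz high-pass filter, an average reference and no baseline correction, this gives a strong overall MMN but sometimes misses the stable–volatile difference in tests corrected across all sensors and times. A two-repetition rule with matched standards detects it with the same recordings and preprocessing. A clear MMN therefore does not make a null interaction trustworthy.

The likely reason is noise from too few trials and residual slow drift. Requiring five repetitions keeps only about 120 deviants from 1,800 tones, before they are split by phase. However, admitting short runs and selecting different standards may also change what is measured.

## Require two repetitions and match the standards

Label a pitch change as a deviant when at least two identical tones precede it, and require the same minimum history for standards. This leaves far more standards than deviants, so subsample the standards until their numbers equal the deviants' at each preceding run length. For example, for every deviant that follows four identical tones, keep one standard that also follows four.

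The matching is part of the method, and the benefit isn't established without it. The price of the two-repetition rule is a less specific definition of deviance.

## When five repetitions suffice

The five-repetition rule is fine for the overall MMN. It also detects the interaction when a 1 Hz high-pass filter, a 100 ms pre-stimulus baseline and a linked-mastoid reference are combined, although strong filtering can distort waveforms.

The advantage of two repetitions is known for one paradigm in healthy young men, pooled across drug and placebo conditions. It isn't established for other sequences or populations, or for gentle filtering with baseline correction or another reference. In those settings, see how much labelling matters by comparing the interaction estimate and its confidence interval under both rules, keeping preprocessing fixed.

For stable–volatile comparisons with the 0.1 Hz pipeline above, prespecify the two-repetition minimum with standards matched on run length.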